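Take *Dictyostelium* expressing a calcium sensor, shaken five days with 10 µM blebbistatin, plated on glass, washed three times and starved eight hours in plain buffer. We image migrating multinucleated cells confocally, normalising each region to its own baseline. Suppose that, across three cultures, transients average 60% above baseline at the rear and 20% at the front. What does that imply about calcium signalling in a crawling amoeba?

My first thought is whether five days of blocked division leaves these cells unrepresentative, particularly as myosin II helps organise the rear. But blebbistatin inhibition is reversible, and three washes plus eight hours should remove most of the drug, along with its fluorescence and phototoxicity. The cells also migrate with recognisable fronts and rears, so polarity is working. I would expect enlargement to make a gradient easier to resolve, and perhaps steeper, but I see little reason for it to invent a rear preference.

Next I wonder about the thin front. Normalising to baseline cancels steady differences in thickness and sensor abundance, although unsubtracted background would compress a dim region's response. To turn 60% into 20%, background would have to supply about two-thirds of the front's baseline and almost none of the rear's. That seems unlikely with a clearly visible sensor under confocal imaging.

I therefore read this as spatially polarised calcium signalling, with larger relative transients at the rear of these crawling cells. That fits a role in rear contraction or detachment, without showing that calcium drives either. I would not translate it into threefold more calcium, since the sensor is nonlinear and resting levels may differ, or assume the same magnitude in normal-sized amoebae.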